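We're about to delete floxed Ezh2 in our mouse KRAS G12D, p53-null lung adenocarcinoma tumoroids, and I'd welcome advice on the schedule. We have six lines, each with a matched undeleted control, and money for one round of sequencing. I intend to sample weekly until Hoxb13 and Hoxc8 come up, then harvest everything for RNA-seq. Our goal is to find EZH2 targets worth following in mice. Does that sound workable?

Change the harvest trigger, because those transcripts may never appear. Hox derepression is what this cancer does in monolayer culture. In tumoroids and tumors the clusters stay quiet, and null tumoroids carry leftover H3K27me3 at Hox and other developmental regulator promoters even when most of the mark has gone.

Instead, collect once EZH2 protein is lost and global H3K27me3 has clearly fallen. Follow Foxp2 if you want a transcript to watch, since lung-lineage genes that lose the mark are the likelier responders. Save chromatin from the same harvest for H3K27me3 mapping.

After sequencing, treat near-zero Hox counts as no expression and ignore their ratios. Shortlist genes with log fold change above 0.5, FDR below 0.05, and a peak that is abolished or reduced twofold or more. Include sorted tumor cells of both genotypes if you can, analyze them separately, and require the same increase there. Then confirm that adding back normal EZH2 represses each candidate while a catalytically dead version does not.

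Reassess if you switch to an inhibitor, which can remove more peaks than deletion.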